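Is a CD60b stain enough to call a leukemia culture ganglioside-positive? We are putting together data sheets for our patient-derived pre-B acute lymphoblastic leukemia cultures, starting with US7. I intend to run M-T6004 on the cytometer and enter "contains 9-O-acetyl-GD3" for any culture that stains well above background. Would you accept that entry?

I would enter "M-T6004-reactive" for now. Although its named antigen is a lipid, this clone detects numerous proteins on Western blots of US7 cells, with bands near 100 and 75 kDa among them. The 100 kDa band contains nucleolin, and the antibody binds immunoprecipitated nucleolin too. The likely reason is that some nucleolin carries 9-O-acetyl sialic acid resembling that on the ganglioside. Proteins may thus add an unknown amount to your flow signal, however low the background is.

For the entry you want, extract lipids from a pellet of each culture. Skip any alkaline cleanup, because it removes the O-acetyl group you are looking for. I would first try separating the extract on a thin-layer plate beside a 9-O-acetyl-GD3 standard, overlaying with the antibody, and looking for a matching band. The antibody remains suitable for separated lipids. Mass spectrometry is another option. A positive result establishes that the ganglioside is there, without showing how much fluorescence it causes.

Give your sheets separate columns for antibody reactivity and confirmed ganglioside, and fill the second only from lipid analysis.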